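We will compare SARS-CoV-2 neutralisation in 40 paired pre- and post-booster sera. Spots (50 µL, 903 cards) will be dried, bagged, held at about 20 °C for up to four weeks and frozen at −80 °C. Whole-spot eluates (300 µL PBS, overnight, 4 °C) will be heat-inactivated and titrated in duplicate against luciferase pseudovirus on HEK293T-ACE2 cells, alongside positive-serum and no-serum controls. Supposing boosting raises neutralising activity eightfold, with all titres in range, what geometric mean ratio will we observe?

A wrong ratio with satisfactory controls would point to the cards, since liquid positive serum and no-serum wells never experience drying, storage or elution. Antibody could degrade or become harder to extract during four weeks at 20 °C. However, a common proportional loss cancels within each pair, as does the roughly sixfold elution dilution. Turning eightfold into fourfold would require post-booster spots to lose half their activity relative to pre-booster spots. Dried IgG generally keeps well for weeks at this temperature if protected from humidity, so that is unlikely. Even a 10% differential loss would give about 7.2 or 8.9, depending on which set suffered.

The controls would also miss card extractables that lower luciferase and mimic neutralisation, inflating weak pre-booster titres and compressing the ratio. To matter, this inhibition would have to persist at dilutions near the endpoints. Since 903 paper is untreated cellulose and the eluates are diluted further during titration, such interference is improbable.

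The observed geometric mean ratio should therefore be about eight. Incomplete recovery may lower absolute titres somewhat, but with all titres in range, the fold rise should be preserved.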